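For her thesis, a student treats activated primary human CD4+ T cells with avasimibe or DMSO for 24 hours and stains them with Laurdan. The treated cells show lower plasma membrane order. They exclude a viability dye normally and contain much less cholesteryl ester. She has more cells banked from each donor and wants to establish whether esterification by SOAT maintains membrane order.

Question 1. Why is ester depletion in healthy cells insufficient evidence?

Answer. It shows only that the intended enzyme was inhibited. Avasimibe also suppresses glucosylceramide synthase (GCS) in such cells, which can raise membrane ceramide and deplete hexosylceramide. Whether this changes membrane order is untested, so she must check.

Question 2. Which lipid result would reveal that second action?

Answer. She should quantify both sphingolipids in plasma membranes, alongside her cholesterol measurements. A hexosylceramide/ceramide ratio consistently lower than the same donor's DMSO ratio points to reduced GCS activity. Ceramide itself need not increase.

Question 3. How can she tell which enzyme affects the Laurdan signal?

Answer. She should stain DMSO, avasimibe, pactimibe and eliglustat cultures together, with the two SOAT inhibitors at non-toxic doses that lower esters equally. If pactimibe alone copies avasimibe and spares sphingolipids, SOAT is the likelier cause. If only the selective GCS inhibitor eliglustat copies it, GCS is likelier. If both do, each may matter. D-PDMP cannot replace eliglustat, because it has off-target effects of its own.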